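A bacterium lacking a sensor protein may barely swarm across agar, and the same goes for one lacking the sensor's partner. Yet a strain missing both can swarm normally. Possibly the protein left alone sends inappropriate signals.

An enhancer, a stretch of DNA that switches on a gene, can be silenced by several different changes at one small site, yet still drive a reporter when that whole neighbourhood is deleted. A disturbed protein complex may be responsible. Both times, limited damage exaggerates how much a part is needed.

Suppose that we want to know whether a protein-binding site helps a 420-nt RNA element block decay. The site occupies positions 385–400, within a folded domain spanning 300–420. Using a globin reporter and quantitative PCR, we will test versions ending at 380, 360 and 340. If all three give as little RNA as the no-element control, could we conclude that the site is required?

Each deletion breaks into a larger unit and leaves the rest behind. Wherever that happens, failure may come from interference by what stays.

| Case | Partial change | Possible troublemaker | Full removal |
|---|---|---|---|
| Bacterium | One gene lost | Lone partner | Both genes |
| Enhancer | Site altered | Disturbed complex | Whole neighbourhood |
| RNA | Domain shortened | Mispairing remnant | Positions 300–420 |

The rows share a pattern, with no common mechanism implied. They warn that we could credit the binding protein with protection that the RNA achieves without it.

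The conclusion would be premature, because neighbouring truncations can all fail through one disruptive remnant. Add ends at 295, 288 and 280, and another that removes the next whole domain. Any reproducibly active version shows that the site is dispensable in this reporter. If all stay inactive, a need for the terminal region is better supported, though not for the site specifically. Draw the element's boundary from the shortest active version, whatever the longer ones do.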